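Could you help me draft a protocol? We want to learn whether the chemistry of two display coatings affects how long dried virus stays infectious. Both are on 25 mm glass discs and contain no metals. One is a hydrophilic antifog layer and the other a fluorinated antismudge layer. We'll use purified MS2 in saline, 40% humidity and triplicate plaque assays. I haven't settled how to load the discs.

Start with what the liquid does after it leaves the pipette. You control the amount delivered, but the surface controls the area covered, and so how concentrated the residue is. A comparison of surfaces can thus turn into a comparison of loadings.

Your antifog layer will draw a drop out thinly, while the antismudge layer will keep it compact. On glass, expect a deposit ten times sparser to last about a fifth as long. With identical drops, the antifog chemistry could appear antiviral without doing anything to the phage.

Load by infectious units per wetted square millimetre, because survival depends strongly on that figure. The disc's area is irrelevant, and merely recording spot sizes won't remove the bias. Try the same dose and volume over equal marked areas, watching for retraction or overflow. Failing that, measure each coating's 2 µL footprint and scale the dose to it: at 10⁴ units/mm², a 12 mm² spot needs 1.2 × 10⁵ units and a 2.5 mm² spot needs 2.5 × 10⁴. Report the differing doses and drying times. Run both coatings at a tenth of that density too, and compare their survival only where densities match.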